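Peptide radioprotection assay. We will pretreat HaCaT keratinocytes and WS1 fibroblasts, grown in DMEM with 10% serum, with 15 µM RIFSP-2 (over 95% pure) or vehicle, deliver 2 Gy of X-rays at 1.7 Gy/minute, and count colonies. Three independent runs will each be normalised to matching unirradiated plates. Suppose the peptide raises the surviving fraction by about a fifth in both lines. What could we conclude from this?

Your exposure lasts about 71 seconds, so little repair occurs during delivery. If roughly 50 to 60% of control cells survive, a one-fifth gain gives 60 to 72%, comfortably below the ceiling. Normalising each treatment to its own unirradiated plates also removes a simple effect on plating efficiency.

HaCaT's mutant p53 could alter its radiation response, but to explain your result away it would also have to account for WS1, a normal diploid fibroblast strain. Similar protection in both makes that unlikely, although primary keratinocytes remain untested.

Could the peptide run out? Radiation at 2 Gy generates only roughly 1 µM of radicals, against 15 µM peptide. Serum proteases might degrade it over hours, but that would tend to shrink the benefit. Cellular glutathione is millimolar, roughly a hundredfold higher or more, so bulk radical scavenging is an unlikely explanation, and an effect on cellular responses is more plausible.

If the gain holds across your runs, you can conclude that RIFSP-2 pretreatment modestly protects clonogenic survival in both lines at 2 Gy, and that this is not peculiar to HaCaT. The mechanism remains open, and a dose-modifying factor would require full survival curves.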